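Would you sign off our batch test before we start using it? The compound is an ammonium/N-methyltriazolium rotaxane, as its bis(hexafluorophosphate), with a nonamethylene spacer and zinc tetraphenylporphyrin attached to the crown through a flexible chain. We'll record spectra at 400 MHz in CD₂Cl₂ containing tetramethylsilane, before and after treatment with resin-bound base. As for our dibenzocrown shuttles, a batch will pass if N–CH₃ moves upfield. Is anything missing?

Drift in referencing is the common concern when comparing two spectra, and your internal standard covers it.

The pass mark is less secure, because it was written for one kind of compound and will be judging another. Limits inherited in this way have the first kind's normal baseline built in, so they misclassify anything that starts elsewhere. Hospital laboratories use one cutoff for the clear zone that staphylococci leave around an antibiotic disc. Resistant isolates of one species can pass it, probably because that species starts with unusually wide zones.

Your methyl probably has an unusual starting point too. The protonated dication is thought to curl up, placing the porphyrin near the unoccupied triazolium and shielding it. When the crown arrives, the fold loosens, and the shielding lost can exceed the shielding gained. Your test would reject batches that switch perfectly well.

Although that explanation rests mainly on calculations, the direction is dependable: with a flexibly tethered porphyrin, N–CH₃ moves downfield on deprotonation, by around 0.6 ppm. Please rewrite the criterion before you begin. Pass a batch when the triazolium C–H moves about 1.5 ppm downfield, the CH₂ next to it about 0.7 downfield, and the CH₂ groups on either side of the ammonium about 1.2 upfield. List the downfield methyl on the form as expected, so that nobody fails a batch for it.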